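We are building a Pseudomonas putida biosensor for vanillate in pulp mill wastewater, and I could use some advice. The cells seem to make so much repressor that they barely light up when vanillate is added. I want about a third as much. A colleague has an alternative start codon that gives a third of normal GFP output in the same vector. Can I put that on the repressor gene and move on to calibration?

That fraction belongs to GFP. On your repressor, the same codon could be severalfold stronger or weaker, and even its rank may change, because the downstream sequence also affects initiation.

Make all three bases of the repressor's start degenerate. Grow two microplates of clones, each with and without vanillate, and include the original sensor. Keep those combining low background with strong induction, then sequence, remake and confirm them before calibrating.

This advice rests on a few genes in E. coli, so check that your first plate shows a useful range of responses in Pseudomonas.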